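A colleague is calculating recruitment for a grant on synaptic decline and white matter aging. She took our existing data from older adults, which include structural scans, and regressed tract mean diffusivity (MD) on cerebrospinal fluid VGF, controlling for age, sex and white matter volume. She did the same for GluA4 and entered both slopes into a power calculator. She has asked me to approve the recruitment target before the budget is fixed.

The target should wait until both slopes have been estimated with ventricular size in the model. People with larger ventricles may have more dilute proteins and also higher measured MD, because fluid contaminates their tract voxels. This can steepen a negative slope despite an anisotropy cutoff or a white matter volume covariate, leaving the grant underpowered for its biological question.

She should regress ventricular volume on intracranial volume, standardize the residuals, and add them to her models without changing the participants. VGF and GluA4 each need their own refit in each tract, since they may respond differently. For each, she should show both estimates with confidence intervals and calculate attenuation as 1 − (adjusted slope / original slope).

She can then redo the power calculation using the adjusted model. Halving a slope roughly quadruples the required sample, other things being equal.

The evidence for this bias is still thin, so her own refits should guide the budget. If a slope shrinks substantially, the proposal should say that it cannot be separated from ventricular enlargement. Adjustment can also remove true neurodegenerative signal.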